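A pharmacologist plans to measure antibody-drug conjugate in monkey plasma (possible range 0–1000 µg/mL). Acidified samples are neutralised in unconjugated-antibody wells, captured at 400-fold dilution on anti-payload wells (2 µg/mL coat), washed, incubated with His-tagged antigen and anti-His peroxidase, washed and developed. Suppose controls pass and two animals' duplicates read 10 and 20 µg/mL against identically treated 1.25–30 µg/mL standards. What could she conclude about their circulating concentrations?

This is a sequential sandwich assay. Acid releases the conjugate from any anti-drug antibodies, and neutralising in unconjugated-antibody wells helps trap those directed against the antibody portion. The anti-payload wells then capture molecules carrying drug, and the tagged antigen detects those with a working binding site. The signal therefore represents antigen-binding antibody with at least one payload attached.

Since plasma could contain over 30 times the top standard, could a very concentrated sample read falsely low through a hook effect? At 1000 µg/mL, the diluted sample would contain 2.5 µg/mL, which could well fill the capture sites. A hook, however, arises when excess analyte remains in solution and competes for the detection reagent. Here, uncaptured conjugate is washed away before the antigen is added. A saturated well would give a high, plateaued signal and be flagged as above range, so it would not be mistaken for 10 or 20 µg/mL.

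Both readings fall within the standards, corresponding to 25 and 50 ng/mL in the wells on a curve spanning about 3–75 ng/mL. Because the standards went through the same 400-fold dilution, the reported values already refer to undiluted plasma and should not be multiplied again.

She can conclude that the animals had about 10 and 20 µg/mL of circulating conjugated antibody when sampled, a roughly twofold difference, subject to the assay's ordinary precision. Neither sample needs further dilution.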